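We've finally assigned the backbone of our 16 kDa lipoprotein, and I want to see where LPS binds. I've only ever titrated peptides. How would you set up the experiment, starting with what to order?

Order a few milligrams of smooth LPS, purified of protein, nucleic acid and capsular polysaccharide. It is heterogeneous, but its O-antigen improves dispersal, which can help even if only lipid A binds. Success depends on the protein, so as a fallback get Kdo2-lipid A, a well-defined Re-LPS available from Avanti, plus DHPC or DPC to disperse it. Unlike peptides, both forms aggregate, so binding often makes peaks vanish instead of move.

1. Prepare 15N protein without its lipid anchor at 50 to 100 µM, in your assignment buffer if possible. Keep salt around 50 to 100 mM and omit magnesium and calcium unless needed, as they promote aggregation. Include DSS.
2. Suspend smooth LPS at 10 mg/mL (Kdo2-lipid A at 1 to 2 mM) in the same buffer, warm to about 45 °C, vortex and bath sonicate. Use glass or low-binding tubes and check the pH.
3. Record detergent-free HSQCs at 0, 0.1, 0.2, 0.4 and 0.8 mg/mL smooth LPS, extending towards 2 mg/mL if shifts are weak. Check heights before each addition. General signal loss beyond dilution suggests binding to aggregates, but doesn't locate the site.
4. If you need the fallback, record a fresh sample with detergent alone, for example 30 to 40 mM DHPC. Check that the fold survives and your assignments transfer, and change detergent if they don't.
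5. Prepare a matching sample with about ten equivalents of Kdo2-lipid A, and mix the two for intermediate points. This holds protein and detergent constant. Use TROSY if the lines broaden.
6. Plot shifts and intensity ratios against the matching LPS-free reference, and look for a contiguous surface patch. Shifts may be small and not saturate. Don't fit a Kd to total LPS, since only some is accessible.
7. Confirm with two or three mutants in that patch and one elsewhere, checking their folds by HSQC.

If everything disappears, use less LPS and a higher temperature, though shifts may not emerge, or try soluble core oligosaccharide if the sugars are what it recognises. If nothing changes, check binding by pull-down in the same buffer, since detergent can compete for the site and rough LPS may stay inaccessible even in detergent. HDX-MS is a good fallback when the complex stays invisible.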